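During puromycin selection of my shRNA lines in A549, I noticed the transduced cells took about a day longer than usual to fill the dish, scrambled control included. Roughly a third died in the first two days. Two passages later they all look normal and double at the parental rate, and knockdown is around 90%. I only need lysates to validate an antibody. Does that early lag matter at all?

No, the lag doesn't matter for validating an antibody, so go ahead and make your lysates. Losing a third of the cells is what you'd expect as puromycin removes the untransduced ones. A549 cells double roughly once a day, so that loss plus a short recovery from transduction accounts for the delay. The scrambled control did the same, growth is back to normal, and 90% knockdown gives you plenty of contrast.

Harvest the knockdown and scrambled lines together at about 70 to 80% confluence, with parental cells if you have them going. Wash twice in cold PBS and lyse in RIPA with protease inhibitors, using about 100 to 150 µL per well of a six-well plate or 500 µL per 10 cm dish. Leave on ice for 20 minutes, spin at full speed for 10 to 15 minutes at 4 °C, and measure protein by BCA.

Load 20 to 30 µg per lane and confirm even loading with a total protein stain. It helps to run the scrambled lysate at one half, one quarter and one tenth of that amount as well, because this shows what a 90% drop should look like with your antibody. Keep the membrane whole and the exposure unsaturated so that you can judge any additional bands.

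You're looking for a band at the expected size that fades strongly in the knockdown, ideally with two independent hairpins. A faint residual band is normal. Bands that stay unchanged are probably nonspecific, unless they are isoforms your hairpins miss. If the 90% figure comes from qPCR, the protein may fall by somewhat less.

Freeze a few vials of each line now, since knockdown can weaken with passage, and store the lysates in aliquots at −80 °C for testing the next antibody lot.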